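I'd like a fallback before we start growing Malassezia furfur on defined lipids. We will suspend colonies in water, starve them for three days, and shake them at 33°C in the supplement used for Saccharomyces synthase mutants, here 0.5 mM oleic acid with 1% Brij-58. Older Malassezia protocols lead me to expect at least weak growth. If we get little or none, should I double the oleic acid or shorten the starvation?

Both options leave untouched the way the lipid is presented, which was worked out for another fungus. When an inherited vehicle is the obstacle, adjusting the dose can get you nowhere, and relaxing the depletion step can produce growth on leftovers that looks like success.

In your case, doubling the oleate would give another negative and might persuade you that it can't be used. Shortening starvation could let lipid from the rich medium feed the cells. Such carry-over, or Tween used for resuspension, may explain the weak growth in those older protocols.

Starved M. furfur doesn't grow in Brij-58 even with 1 mM oleic or palmitic acid, and lowering the detergent as far as 0.001% doesn't rescue it. Whether this is inhibition or failed delivery remains unsettled. Try Tergitol NP-40, preferably from the outset. For your concentration, warm 5 mM oleic acid in 10% Tergitol, filter, and dilute tenfold. Keep the water suspension and the full starvation, and add wells with 1% Tergitol alone. Those should stay clear while the oleate wells grow efficiently.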